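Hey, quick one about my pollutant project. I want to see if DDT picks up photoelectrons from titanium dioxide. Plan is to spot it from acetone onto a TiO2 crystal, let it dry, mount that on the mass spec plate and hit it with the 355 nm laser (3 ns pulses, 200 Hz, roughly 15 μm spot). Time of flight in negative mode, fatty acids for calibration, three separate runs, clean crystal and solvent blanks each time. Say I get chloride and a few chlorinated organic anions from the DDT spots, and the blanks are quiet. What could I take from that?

The chain begins with a 355 nm photon carrying about 3.5 eV. That exceeds the TiO2 band gap of roughly 3.0 to 3.2 eV, so the crystal absorbs it and generates electrons and holes. Most recombine, but some electrons reach surface sites where DDT sits. DDT readily undergoes dissociative electron capture, losing chloride from its trichloromethyl group. The remaining radical is neutral and invisible unless it gains charge, so chloride with a few chlorinated anions, and little intact molecular anion, is a sensible outcome.

Could the photon instead go directly into DDT? Its chlorophenyl rings are not conjugated with each other and absorb mainly below about 290 nm, leaving negligible absorption at 355 nm. Multiphoton excitation is possible at high intensity, but it would have to compete with strong single-photon absorption by the crystal. Near the threshold for ion production with nanosecond pulses, it is unlikely to dominate.

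The absorbed energy also becomes heat, which helps desorption and could convert some DDT to DDE by eliminating HCl. Those products are neutral, however, and still need a charging step. Heating and reactions in the plume could therefore shape the organic fragments, so individual peaks should not all be treated as primary capture products. At the detector, quiet blanks make the crystal and acetone unlikely chlorine sources, while accurate masses and chlorine isotope patterns can tie the organic ions to DDT. Neutrals and material left on the surface go uncounted.

The result would reasonably support DDT capturing photogenerated electrons from TiO2 and fragmenting, chiefly by carbon–chlorine cleavage. It would not give a capture efficiency, distinguish transfer at the surface from attachment just above it, or establish degradation rates in water. DDT on fused silica at the same pulse energy should give little or no signal and would strengthen the attribution, but direct absorption is not a likely explanation for these peaks.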